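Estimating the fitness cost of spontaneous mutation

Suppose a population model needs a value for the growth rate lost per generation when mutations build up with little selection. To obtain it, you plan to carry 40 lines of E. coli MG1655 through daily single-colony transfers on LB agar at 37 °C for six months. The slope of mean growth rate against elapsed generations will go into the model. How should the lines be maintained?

Your slope depends on which part of each colony you transfer. In this system, repeated large picks from the center yield slower-growing, more stress-tolerant lines than picks from the edge, despite the single-cell bottlenecks. Center picking would therefore give the model a steeper decline than edge picking. Mixing standardizes the sample by drawing cells in proportion to their abundance.

Mark each plate before spreading, and at a fixed age, such as 24 h, take the colony nearest the mark. Resuspend all of it in PBS, mix well, and plate a dilution to obtain the next colonies.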